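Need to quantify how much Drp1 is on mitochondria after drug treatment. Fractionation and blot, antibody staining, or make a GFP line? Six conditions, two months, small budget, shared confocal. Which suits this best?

I'd use antibody staining. It measures endogenous Drp1 cheaply, handles six conditions easily, and fixed slides can wait for confocal slots.

Fix in prewarmed 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton for 10 minutes, and block. Stain with a knockout-validated Drp1 antibody, starting around 1:100 to 1:200, and a TOM20 antibody from another species. Avoid potential-dependent MitoTrackers, since your drug may depolarize mitochondria. Spend the first two weeks checking specificity by knockdown and testing a positive control, such as 10 to 20 micromolar CCCP for 30 to 60 minutes.

Acquire short stacks sequentially with a 60x or 63x oil lens at fixed settings, covering about 30 cells per condition in three independent experiments. In Fiji or CellProfiler, make a mask from TOM20 and measure background-subtracted Drp1 inside it relative to the nearby cytosol, plus puncta per mitochondrial area. Fragmentation alters the mask, so report morphology too, and run statistics on experiment means. If cytosolic haze hides the puncta, try a brief digitonin extraction before fixation, identical across conditions, and compare puncta only.

Most Drp1 is cytosolic, and even routine processing can remove soluble or bound protein, distorting that ratio. This varies by protein and protocol, so transiently express low levels of GFP-Drp1 with a mitochondrial marker and compare its mitochondrial share of total fluorescence live and after processing, with and without drug. If they disagree, measure live.

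Fractionation is a good confirmation for your key condition, or the fallback if staining fails, although Drp1 can dissociate during preparation. Blot VDAC and tubulin alongside. I'd skip a stable GFP line unless you need live kinetics, as validation would consume your two months and tagging can perturb Drp1.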